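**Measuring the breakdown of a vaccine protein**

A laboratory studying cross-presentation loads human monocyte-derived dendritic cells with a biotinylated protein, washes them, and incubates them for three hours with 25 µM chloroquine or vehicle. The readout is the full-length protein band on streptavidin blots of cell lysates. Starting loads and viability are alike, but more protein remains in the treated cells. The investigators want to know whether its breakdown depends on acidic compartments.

Compare protein loss directly between chloroquine and vehicle, and read slower loss as support for acid-dependent degradation.

Extra care is needed when chloroquine's effect on processing is inferred from CD8 T cell responses. Limited evidence indicates that the drug can lower surface MHC-I while a generous dose of minimal peptide still gives a normal response. Such assays require staining of the restricting allele. Here, however, the protein itself is measured in a lysate. Its band does not depend on surface MHC-I, so the ordinary pulse-chase analysis applies.

1. Load one batch of cells per donor, wash it, and take a starting sample before dividing it between drug and vehicle. This gives both arms the same uptake.
2. Harvest equal numbers of viable cells at intervals over the three hours. Lyse them on ice with protease inhibitors.
3. Run each donor's samples on one blot. Include unloaded cells to identify naturally biotinylated proteins, and keep exposures within the linear range.
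4. Subtract local background from the full-length band and normalise it to total protein in the lane.
5. Divide each value by the starting value to obtain the fraction remaining, and plot this against time.
6. Compare drug with vehicle within each donor. Report the paired difference at three hours with its confidence interval.

A consistently larger fraction remaining with chloroquine supports the conclusion that acidic compartments contribute to breakdown. Protection need not be complete, since the drug may only partly neutralise these compartments and some proteases remain active at higher pH.

State the finding as one about degradation of this protein in the activation state tested. The blot does not identify which fragments eventually reach T cells, but it does address the question the investigators asked, and they can proceed with their interpretation.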